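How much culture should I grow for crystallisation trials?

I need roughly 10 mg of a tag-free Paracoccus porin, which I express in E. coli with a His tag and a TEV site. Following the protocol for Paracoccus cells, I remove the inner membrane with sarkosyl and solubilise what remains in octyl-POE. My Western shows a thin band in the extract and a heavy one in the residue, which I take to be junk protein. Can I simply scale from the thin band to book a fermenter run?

Hold off on the booking, because that band may badly underestimate your usable protein. After exposure to sarkosyl, a recombinant porin can resist detergents that would otherwise dissolve it. The heavy band is therefore not necessarily junk, and success in Paracoccus does not guarantee success in E. coli.

Divide fresh total membranes from a known cell mass into matched portions. Give half of them the sarkosyl step, then extract treated and untreated portions with your octyl-POE, 1% SB3-14 or 5% Elugent overnight at 4 °C. Spin for an hour at 100,000 × g and blot equal proportions of all fractions, including the sarkosyl supernatant.

Since you need tag-free material, try a small digest in each promising detergent. TEV can be inactive in SB3-14 while working in Elugent.

Purify through the best route, and confirm folding by gel filtration and a boiled versus unheated gel. Then divide 10 mg by your final yield per gram to get the cell mass required. This warning rests on a single protein, so retain sarkosyl if skipping it gains nothing.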